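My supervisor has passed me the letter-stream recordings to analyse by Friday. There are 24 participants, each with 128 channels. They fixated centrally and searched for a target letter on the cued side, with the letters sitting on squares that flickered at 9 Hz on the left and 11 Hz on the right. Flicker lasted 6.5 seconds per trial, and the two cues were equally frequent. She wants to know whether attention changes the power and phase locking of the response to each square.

The decision that matters most is where I look. Each response will probably peak contralaterally, and it's tempting to pick those channels from the pooled data. That isn't circular, but it assumes attention scales an unchanging topography. The effect could be ipsilateral, and I'd never see it. Evidence for that pattern is limited, and contralateral gain happens too, so I'll run a cluster-based permutation test over the full head.

First I'll cut the initial 0.5 seconds. The six seconds left hold whole cycles of both tags, and I'll detrend and Fourier transform them. With F as one condition's single-trial complex coefficients, I need evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, at every channel. Attended minus unattended then gives me four maps per person, one for each square and measure.

Next I need neighbours from our montage. I'll aim for about seven per electrode and verify that they link across the midline.

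For each set of maps, I'll compute paired t-values, threshold at p < .05, and add up adjacent values with the same sign. Then I'll randomly flip the signs of participants' whole maps 2,000 times, reclustering and keeping the largest absolute sum on each pass. The 95th percentile would be my cutoff for a single test, but I have four, so Bonferroni makes it the 98.75th.

To compare measures, I'll average within each cluster and calculate (attended − unattended)/(attended + unattended), converting power to amplitude first. Selection inflates that index, so each person's electrodes must be defined from the other 23.

Before Friday, I'll also plot both conditions beside their difference. Pure gain should look like the response itself, whereas displacement would suggest a changed topography. Both tags fall in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side, so I must inspect neighbouring bins for a narrow peak at the tag. I won't claim exact boundaries or cortical sources from any cluster.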